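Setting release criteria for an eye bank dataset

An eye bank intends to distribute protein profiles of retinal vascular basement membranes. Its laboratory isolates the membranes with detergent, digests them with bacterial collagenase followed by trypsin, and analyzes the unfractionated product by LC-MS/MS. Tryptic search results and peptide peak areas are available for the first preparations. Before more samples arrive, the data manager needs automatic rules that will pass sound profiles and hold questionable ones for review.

Release rules depend on a correct picture of a sound sample. One might reason that collagenase destroys collagen IV, and therefore treat a weak signal as normal and a strong one as failed digestion. Such a rule would hold good profiles while passing those that most need attention.

In a fully dissolved, unfractionated digest, collagen IV is a major signal, amounting to very roughly 13–21% of matrix area. The search overlooks its helical fragments, but its NC1 domains withstand collagenase and probably provide abundant tryptic peptides. The rules should be built around that expectation.

1. Choose reference preparations in which centrifugation and microscopy showed no insoluble material after both enzymes, and from which no supernatant was discarded.
2. Fix a list of matrix proteins. Leave out cellular contaminants, whose variable contribution would shift every percentage.
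3. Compute share = 100 × protein area / total matrix protein area, and add the chain shares to obtain family totals.
4. Make weak collagen IV the principal reason to hold a profile. A total of only a few percent, similar to nidogen 1, is severalfold below expectation. Do not demand that it rank first, since combined laminins often match or exceed it.
5. Add secondary checks for a collagen IV α1:α2 area ratio near 2:1 and for comparable laminin α5, β2 and γ1 signals. Do not fail a sample merely for missing collagen IV α5 or scarce collagen I α2.
6. Derive numerical limits from local replicates. The evidence behind the approximate range is too narrow to make its endpoints firm cutoffs.
7. For each profile held for low collagen IV, review the solubilization record and NC1 peptide intensities before deciding whether to repeat it.

Released tables should state that the values are signal shares and may understate collagen content. The rules need fresh validation before use with other tissues or with spectral counts.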